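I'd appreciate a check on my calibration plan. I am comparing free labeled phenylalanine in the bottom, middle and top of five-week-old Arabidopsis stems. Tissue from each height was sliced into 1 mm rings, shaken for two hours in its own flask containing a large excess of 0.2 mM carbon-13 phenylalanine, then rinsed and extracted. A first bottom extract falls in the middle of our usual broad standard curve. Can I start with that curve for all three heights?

Label levels depend on how the solution reaches the tissue. When a whole stem drinks through its cut end, the lignifying base apparently intercepts most phenylalanine, leaving little for higher segments. Your rings were separated before feeding and bathed directly, so no sample sits downstream of another.

Go ahead with the shared curve. Run blanks and a quality control sample, check recovery in each tissue, and normalize to fresh weight. Dilute and rerun anything above the highest standard. Differences between heights will reflect each tissue's own uptake and metabolism.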